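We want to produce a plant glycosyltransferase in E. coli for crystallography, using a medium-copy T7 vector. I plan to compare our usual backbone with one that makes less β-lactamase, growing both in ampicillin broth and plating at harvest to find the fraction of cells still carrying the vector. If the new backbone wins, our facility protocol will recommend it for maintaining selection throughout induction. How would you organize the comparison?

The essential addition is a set of cultures induced without ampicillin. A win in ampicillin broth would not show that maintained selection produced it. With superfolder GFP made from pET15b in BL21(DE3) in LB, lowering β-lactamase prolongs the drug's life, but the retention benefit is about equal with no drug present. Whether selection contributes with other proteins is not established, so your enzyme needs its own test.

1. Establish a dose for each backbone that kills the untransformed host and lets carriers form as many colonies as on plain agar. In the GFP system, 100 µg/mL suits the original marker and 20 µg/mL the weakened one, in liquid and on plates. Agar at 100 µg/mL kills carriers of the weakened marker, and even 20 µg/mL is excessive for some backbones.

2. Split each starter between broth with ampicillin and broth without it. Induce all four combinations, and keep uninduced counterparts to see whether loss depends on expression.

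3. Take more than a harvest sample. A workable schedule is to induce after two hours, then plate six hours later and after overnight growth. With some proteins the overnight advantage is small or undetectable. Move sampling earlier if empty cells dominate both backbones.

4. Calculate retention as the selective colony count over the plain colony count, correcting for dilution.

5. At each time, subtract the usual backbone's retention from the new one's. Set the gain with ampicillin beside the gain without it.

Avoid promising more enzyme, since with GFP the loss is only postponed and yield does not measurably rise. A lighter burden from making less β-lactamase might explain a drug-independent gain, but that is unproven.

If the advantage narrows or disappears without ampicillin, your protocol can say that selection contributes. If it holds, recommend the backbone for delaying plasmid loss and remove the claim about selection during induction.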